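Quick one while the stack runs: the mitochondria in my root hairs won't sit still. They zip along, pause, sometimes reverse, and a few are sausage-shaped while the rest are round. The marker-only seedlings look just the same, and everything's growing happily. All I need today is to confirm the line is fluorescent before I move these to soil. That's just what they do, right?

Yes, that's just what they do. Plant mitochondria travel along actin filaments, driven by myosin, and root hairs have particularly lively cytoplasmic streaming, so runs, pauses and reversals are all expected. A mix of round and sausage shapes is normal too, because they continually fuse and divide. Your marker-only seedlings look the same and everything is growing well, so there's nothing to chase. Brisk movement is a good sign that the cells are healthy on the slide.

If you can see those mitochondria in the channel for your construct, you've confirmed that the line is fluorescent. They may look smeared or appear twice in the stack because they move between slices, but that doesn't matter for today. A single plane with a short exposure will give you a cleaner picture for your records.

Save one image with the line name and settings, note which seedlings were positive, and go ahead with the transfer. Keep the roots wet while they wait, lift the seedlings from under the cotyledons rather than pinching the stem, and settle them into moist soil under a clear lid for a few days.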